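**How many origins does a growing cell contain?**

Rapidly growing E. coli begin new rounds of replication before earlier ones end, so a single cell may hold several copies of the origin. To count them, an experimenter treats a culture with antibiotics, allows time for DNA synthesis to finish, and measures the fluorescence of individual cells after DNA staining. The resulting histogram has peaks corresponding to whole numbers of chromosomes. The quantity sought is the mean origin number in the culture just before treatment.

Each origin present at treatment becomes one finished chromosome, but the two counts per cell agree only if initiation and division stop promptly and every fork completes its journey.

The choice of drug is therefore the critical step. Both chloramphenicol and rifampicin prevent synthesis of the initiator DnaA, yet initiation persists longer in chloramphenicol, possibly because continuing transcription helps origins fire. Cells about to initiate move from two chromosomes to four, or from four to eight, and the mean can rise by roughly a quarter. The peaks remain sharp, and longer incubation cannot undo the increase.

1. Add rifampicin (300 µg/ml) and cephalexin (36 µg/ml) simultaneously to exponentially growing cells.
2. Incubate for about four hours. Under unfamiliar conditions, take samples until the histogram no longer changes.
3. Fix, stain and measure the cells. Look for discrete peaks and, if uncertain, confirm by qPCR that the origin-to-terminus ratio is near one. Both checks demonstrate completion only.
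4. Compute mean origins as Σ n·f(n), where f(n) is the fraction of cells containing n chromosomes.
5. If chloramphenicol is required, divide one culture between chloramphenicol (200 µg/ml) and rifampicin, including cephalexin in both. The ratio of the means estimates your excess. This check matters because evidence across laboratories is mixed, and no universal correction exists.

Label data obtained only with chloramphenicol as chromosomes per cell after chloramphenicol runout. With division blocked and replication complete, they set an upper bound on origins. State the possible excess, and never treat them as equivalent to rifampicin counts.

Rifampicin is the better reference, although instant arrest has not been established. Hyperactive or strongly overproduced DnaA can cause continued initiation or unresolved peaks, and such histograms should not be read as origin counts. Use origin-to-terminus ratios from untreated cells instead, remembering that these describe replication without giving origins per cell.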